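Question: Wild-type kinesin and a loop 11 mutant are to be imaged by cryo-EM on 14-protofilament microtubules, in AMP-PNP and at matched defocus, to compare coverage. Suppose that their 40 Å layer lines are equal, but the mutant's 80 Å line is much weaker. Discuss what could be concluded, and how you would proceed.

Model answer: The measurement is a proxy that needs binding plus a second property, regularity. Proxies of this sort underestimate activity whenever the two come apart. Similarly, a drug can reduce the parasite Theileria inside white blood cells without slowing their growth, so a growth assay calls it inactive.

Here a mutant that attaches normally but tilts freely would be misclassified as a poor binder. The equal 40 Å lines mainly vouch for the tubulin lattice.

Since the 80 Å line depends on both occupancy and order, the mutant is sparser, less ordered, or both. I would average unselected segments in real space and compare motor density with bare and saturated controls. Substantial density would indicate disorder. I would check this by co-sedimentation under identical buffer and nucleotide conditions, and report poor binding only if density and pelleting were both low.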